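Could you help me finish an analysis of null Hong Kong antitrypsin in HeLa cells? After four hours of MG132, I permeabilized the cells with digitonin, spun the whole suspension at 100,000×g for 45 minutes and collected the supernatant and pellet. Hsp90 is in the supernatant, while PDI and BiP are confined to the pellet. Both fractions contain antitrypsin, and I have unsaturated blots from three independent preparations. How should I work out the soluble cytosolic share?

You can use the straightforward supernatant-to-total ratio. That ratio misleads when the supernatant comes from a spin of around 16,000×g, which leaves transport vesicles and their cargo suspended even though PDI and BiP pellet. Your separation was at 100,000×g for 45 minutes, which sediments those vesicles along with the ER. Your chaperone blots also argue against leakage from ruptured ER, so there is no reason to fractionate again.

First, subtract local background from each antitrypsin band, counting all its forms consistently in both lanes.

Next, divide each intensity by the proportion of that fraction you loaded. If a lane held a tenth of the supernatant, for example, multiply its signal by ten.

Then calculate supernatant / (supernatant + pellet) for each preparation, and show the three values with their mean and spread.

Label the result as soluble cytosolic antitrypsin accumulated during MG132 treatment. It leaves out any cytosolic protein that aggregated or remained bound to membranes. If you also want to call it retrotranslocated, show that it had entered the ER, for instance through signal peptide cleavage.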